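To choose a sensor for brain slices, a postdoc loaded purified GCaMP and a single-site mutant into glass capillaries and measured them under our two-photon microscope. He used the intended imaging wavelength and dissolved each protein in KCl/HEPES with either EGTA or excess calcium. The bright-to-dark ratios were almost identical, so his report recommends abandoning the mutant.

The optics match the planned experiment, but the solutions lack the magnesium present in neurons. Millimolar Mg²⁺ can make the dark state several times brighter without affecting the bright state, and one substitution can transform that sensitivity. This tie could therefore hide a large cellular difference.

Before abandoning anything, he should repeat both states with and without 1 mM free Mg²⁺, correcting for EGTA binding and matching protein concentration and pH. The saturated-to-calcium-free ratio with magnesium should guide his choice. Evidence across sensors is sparse, so he should then compare both in slices.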